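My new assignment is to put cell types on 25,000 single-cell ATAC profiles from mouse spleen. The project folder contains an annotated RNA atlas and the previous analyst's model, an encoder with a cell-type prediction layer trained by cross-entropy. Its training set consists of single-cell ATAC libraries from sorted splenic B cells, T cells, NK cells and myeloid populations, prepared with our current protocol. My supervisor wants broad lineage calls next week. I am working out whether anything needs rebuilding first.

The prediction layer makes me pause, so I should be clear about when it causes trouble. If it were learning from RNA labels inside a joint RNA–ATAC embedding, I would expect no benefit and possibly poorer transfer. Separating RNA cells well does not show that ATAC cells will follow them. In that case I would leave labels out of the integration and assign them afterward from neighboring RNA cells.

Here, though, the training cells are themselves ATAC profiles, and their labels come from sorting. The RNA atlas never enters the model. Cross-entropy is rewarding accessibility differences, which are exactly what I have measured in the unknown cells. Ordinary supervised classification fits the job.

I'll count the new fragments over the training peak set, apply the same normalization, and keep the model as designed. I'll hold out whole mice from training to measure recall for each lineage, then predict the 25,000 cells. After looking at marker accessibility and any clusters the sort might have missed, I can send the calls on.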